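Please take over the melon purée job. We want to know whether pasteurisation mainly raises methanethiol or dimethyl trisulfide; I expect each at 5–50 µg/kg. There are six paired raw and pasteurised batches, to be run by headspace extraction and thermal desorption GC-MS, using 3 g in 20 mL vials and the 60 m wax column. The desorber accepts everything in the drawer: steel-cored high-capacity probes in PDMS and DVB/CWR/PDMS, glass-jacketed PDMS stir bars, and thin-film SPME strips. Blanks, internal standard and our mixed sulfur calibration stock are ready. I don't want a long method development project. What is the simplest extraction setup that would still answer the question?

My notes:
At the bottom of the expected range, 3 g contains 15 ng of each compound. Dimethyl trisulfide will enter any of these coatings readily, while methanethiol is very volatile and poorly held by plain PDMS. On recovery alone I would reach for the DVB/CWR/PDMS probe.

But these two analytes are chemically connected. Methanethiol oxidises readily to dimethyl disulfide and can go on to yield trisulfide, and hot metal and active carbon surfaces encourage that chemistry. A steel core goes into the desorber with the sample, although findings on whether it causes this conversion vary from lab to lab. If pasteurisation raised the thiol, I could record part of that rise as trisulfide and name the wrong compound. Pairing would not cancel it, because the artefact would grow with the thiol. Blanks would stay clean, and the mixed stock would conceal conversion because it already contains the products.

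The PDMS-only probe still has the steel. Thin films avoid that core, but usually bring a carbon mesh and often adsorbent particles, so I cannot assume they are inert. The stir bars have their metal sealed in glass and offer the least reactive surface. Their weakness is sensitivity, although capturing even one percent gives 150 pg, plausibly enough with selected ions. The long wax column should separate these compounds easily, provided the focusing trap is cold enough to hold the thiol.

I will suspend a PDMS stir bar in each headspace using a glass insert, extract for a fixed 45 minutes at about 30 °C to avoid cooking the raw purée, and desorb promptly at around 200 °C, calibrating in purée with the internal standard. Before using the batches, I will run one short check of purée spiked with fresh methanethiol alone at 5 and 50 µg/kg against unspiked purée. The low spike must be measurable and the high one must add negligible trisulfide. I am reasonably sure this setup limits conversion, and less sure about detection at the low end. Once it passes, all six pairs can run.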